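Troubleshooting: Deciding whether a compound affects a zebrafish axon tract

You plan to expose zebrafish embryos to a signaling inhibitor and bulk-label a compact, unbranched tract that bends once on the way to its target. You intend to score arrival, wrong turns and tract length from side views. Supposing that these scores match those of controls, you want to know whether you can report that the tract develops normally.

**Possible problem.** Those scores could be describing only the axons that succeed. At the mid-diencephalic turn of the Xenopus laevis optic tract, disrupted signaling can stop many axons while others reach the target, leaving the tract about half as wide beyond the turn. That is a reason to check your fish tract, though the frog proportions may not carry over.

**What to do.**

1. Use pilot controls to see whether width can be measured consistently at and beyond your bend, and what the normal proportions are. Fix the landmarks, edges and measurement endpoint. Sparse labeling and branching regions are unsuitable.

2. Treat before axons reach the bend, and label once control axons reach the target. Start with roughly 15–30 embryos per group, including solvent-only controls.

3. Blind the images. Measure W1 across the bend, perpendicular to the tract, and W2 at the widest place beyond it. W2 is zero if no axons pass. Tally tracts that fall short of the bend separately.

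4. Calculate W2/W1 for all well-filled specimens, taking particular care to include those with innervated targets. Compare with controls alongside your planned scores, which you still need for wrong turns.

5. Look at the two widths individually and note bundling. A splayed bend lowers the ratio, while splaying beyond it can disguise missing axons. Do not convert the ratio into an axon count.

**If the tract narrows.** A reduced W2 with axons ending at the bend points to stalling. Examine older embryos for catch-up, because a delay can look similar. A bath drug reaches both axons and their surroundings, so locating its action takes a tissue-restricted dominant-negative construct and a control construct. Narrowing after inhibition in the surroundings shows that this is sufficient, without excluding a direct drug effect on axons.

**Decision.** Hold the report of normal development until you have checked the ratio in control fish and compared the treated group with them.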